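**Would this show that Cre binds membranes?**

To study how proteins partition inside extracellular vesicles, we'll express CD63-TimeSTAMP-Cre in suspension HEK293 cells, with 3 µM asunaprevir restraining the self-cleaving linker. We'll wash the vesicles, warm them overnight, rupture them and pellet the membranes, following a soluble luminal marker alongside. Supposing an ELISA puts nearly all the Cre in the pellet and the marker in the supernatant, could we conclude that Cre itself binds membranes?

**Best answer**

Most readers will suspect incomplete rupture, but release of your marker would rule that out.

The weak link is that you infer a reaction from the removal of its inhibitor. Taking away an obstacle doesn't establish that anything happened afterwards, and an assay blind to the difference will report leftover precursor as product. Your ELISA would count Cre still joined to CD63, a membrane protein, so you'd mistake a covalent tether for affinity.

With this construct, the tether is what to expect. Vesicles produced in asunaprevir release hardly any Cre, even after washing and three days at 37 °C. Nobody knows why.

Make them without the drug, harvesting at about 48 hours. Cutting seems slow enough that free Cre gets loaded anyway. Drop the overnight warming, because the cleaved share won't rise after isolation. Then blot both fractions, and judge partitioning only from free Cre near 38 kDa, disregarding the fusion near 100 kDa.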